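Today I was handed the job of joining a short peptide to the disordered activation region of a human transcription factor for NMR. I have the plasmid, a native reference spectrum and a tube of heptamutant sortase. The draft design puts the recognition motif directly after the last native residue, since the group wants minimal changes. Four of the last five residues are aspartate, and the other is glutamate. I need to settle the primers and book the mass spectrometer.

The sharp NMR lines tell me that this end moves freely, but that is no assurance that sortase will process it well. Five acidic neighbors could leave me with a slow, partial reaction. I will encode one glycine just ahead of the motif and keep the conventional one following it.

Ten residues of glycine and serine would probably shorten the wait from hours to about half an hour. Native character matters more here, so I will only go that way if the protein starts breaking down.

My booking must cover a four-hour pilot at room temperature, sampled at 30-minute intervals. I will use our own peptide at the preparative concentration, since a huge excess of triglycine could flatter the design. For conversion, I will take the product's share of the summed deconvoluted areas of product, starting protein and hydrolysis product, folding adducts into their respective species. The plateau sets my stopping time.

The charge explanation is unproven, and I cannot assume the insertion is harmless. I will overlay the product and reference spectra, noting any junction residues I cannot assign.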